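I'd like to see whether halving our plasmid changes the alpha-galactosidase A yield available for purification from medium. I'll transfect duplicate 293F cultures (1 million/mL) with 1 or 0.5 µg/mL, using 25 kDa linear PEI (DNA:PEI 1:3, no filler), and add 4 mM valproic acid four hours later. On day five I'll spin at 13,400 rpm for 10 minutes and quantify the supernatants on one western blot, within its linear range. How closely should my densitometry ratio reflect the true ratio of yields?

A newly made alpha-galactosidase A molecule either travels to lysosomes, remains in the secretory pathway or leaves the cell. Halving the DNA, and with it the PEI, could change that split as well as cell growth. This would matter for estimating total synthesis, but the quantity wanted is enzyme available in the medium, so any change in retention is part of the true yield difference.

Once secreted, the enzyme spends up to several days in warm, near-neutral medium, where some may lose activity while remaining visible on a blot. Both conditions share the medium, valproate treatment and harvest time, so such losses should be broadly similar and are unlikely to shift the ratio much. During the ten-minute spin, soluble enzyme stays in the supernatant, while cells and debris are removed as they would be before purification.

With equal supernatant volumes loaded on one blot within its linear range, and similar final culture volumes, the densitometry ratio should track the true yield ratio well, to roughly 20%. A twofold change should be clear, whereas a 10% difference would probably be unresolved.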